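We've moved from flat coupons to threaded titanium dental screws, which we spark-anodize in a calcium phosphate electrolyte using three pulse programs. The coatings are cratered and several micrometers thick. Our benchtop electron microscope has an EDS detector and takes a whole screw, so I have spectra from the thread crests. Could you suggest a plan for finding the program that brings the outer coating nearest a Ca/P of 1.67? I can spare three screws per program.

Cut the screws lengthwise and rank the programs by line scans across the polished coating. Spectra from an intact, cratered surface can run up to about 0.5 higher in Ca/P, and unevenly enough to reorder your programs. Sectioning gives you a flat target and separates the outer layer from the oxide beneath.

Obtain thin-film diffraction before sawing. Set the halves in conductive resin, grind, polish with diamond and colloidal silica, and choose undamaged crests cut perpendicular to the coating.

Scan from metal into resin on all three screws, at 12 kV and 5,000–10,000×, with about three points per micrometer. Borrow another microscope if yours cannot manage this. Find the region where titanium has fallen and calcium and phosphorus are steady. Average its last 2 µm before the resin, skipping pores and narrowing the window if inner oxide intrudes. Each scan's ratio is its mean calcium atomic percent over its mean phosphorus atomic percent.

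Give each program's mean and spread beside the whole-screw readings, since wet preparation may wash out calcium salts. This approach is only lightly validated, so see whether diffraction supports your winner.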